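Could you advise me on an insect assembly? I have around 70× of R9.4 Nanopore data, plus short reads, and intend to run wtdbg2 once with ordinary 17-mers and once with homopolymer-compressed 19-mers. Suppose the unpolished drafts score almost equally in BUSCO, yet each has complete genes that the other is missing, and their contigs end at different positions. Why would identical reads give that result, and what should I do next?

The usual move is to keep the higher scorer, and its flaw is that the discarded draft can contain sequence and joins that the winner lacks. Your pattern is known from one aphid, where a merge can outdo both inputs. The gain in other insects isn't established.

The reason is unsettled. The two seed types may pick up different read overlaps. It is also possible that consensus errors determine which genes BUSCO recognises before polishing, and that any parameter change would shift the breaks.

You can proceed without settling that. Align the drafts and locate each gene reported in only one. If its sequence is in both, the BUSCO difference is no evidence of extra sequence. Look also for contigs that cross the other draft's breaks.

Where you find real additions or bridges, use quickmerge with the more complete draft as query, initially setting `-l` near the other's N50. Put the result and your best single draft through the same polishing. Adopt the merge if it stays ahead, BUSCO and short-read k-mers show little duplication, and long reads back the new joins. If it fails any of these, use the single draft.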